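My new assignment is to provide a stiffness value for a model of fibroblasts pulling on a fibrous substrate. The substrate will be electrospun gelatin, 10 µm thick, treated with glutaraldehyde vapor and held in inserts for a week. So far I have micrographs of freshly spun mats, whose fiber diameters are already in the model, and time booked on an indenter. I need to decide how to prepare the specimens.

The number will only suit the model if my specimens are still fibrous. Exposing gelatin alone risks fusing it in the moist vapor, and I would then be indenting a film.

So I will first lay down about 175 µm of polyvinylpyrrolidone (PVP) fibers and spin the gelatin over them. The whole stack gets 90 minutes above 25% glutaraldehyde at room temperature, in a shut vessel inside the fume hood. The PVP slumps into a continuous layer, seemingly capturing the water, yet leaves the gelatin fibers distinct and unthickened. I will mount the stack dry, soak away the PVP, quench for four hours in 2 M glycine, rinse twice with buffered saline, and equilibrate in medium.

Only then will I indent, with the sample wet. Testing the dry stack could overstate stiffness ten thousandfold or more.

Support for this preparation is still slim. Before reporting anything, I will image both faces and size about 100 gelatin fibers before and after treatment, with a gelatin-only specimen for comparison.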